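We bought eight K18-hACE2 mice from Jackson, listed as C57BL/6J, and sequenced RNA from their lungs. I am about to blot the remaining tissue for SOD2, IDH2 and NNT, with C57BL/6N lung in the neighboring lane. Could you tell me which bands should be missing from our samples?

Possibly none. C57BL/6J lacks NNT, but K18-hACE2 has mixed ancestry, and even a whole Jackson shipment can carry intact Nnt. Check each mouse first.

Search its raw reads for exact 31-base matches to Nnt exon 2, which is retained, and exon 9, confirming that this lies inside the deletion. If both are well supported, expect full-length NNT. Predict its absence only when exon 9 is missing at a depth where a heterozygote should give well over five matches. Otherwise, run PCR for both alleles. Until then, either blot result is plausible.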